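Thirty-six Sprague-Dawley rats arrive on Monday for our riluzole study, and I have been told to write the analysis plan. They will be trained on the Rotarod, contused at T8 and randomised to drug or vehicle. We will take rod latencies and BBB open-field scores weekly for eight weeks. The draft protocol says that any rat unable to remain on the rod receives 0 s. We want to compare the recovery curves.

That word "unable" assumes something the timer cannot tell me. I should allow for a third to a half of these rats not even trying, although rates may vary between laboratories. If refusal is unrelated to ability, scoring it as zero cuts the treatment difference by that same fraction and can greatly widen the spread. Removing all zeros would lose the truly paralysed rats too.

So the plan will define an attempt now: the rat takes hold with its forepaws and tries to stay up. Someone unaware of treatment records this before the time. Attempts keep their latencies, including zeros. Other placements get a rest, a check of health and cage-lid grip, and two more chances before being labelled refusals.

Weekly means will use attempts only, and be missing when there are none. I will show refusals for each group and week, then redraw the curves with refusals at zero, in case the worst-affected rats refuse most.

Nobody has validated this grasp rule, so I want a second blinded reading of the videos. BBB remains primary unless a pilot shows good participation.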